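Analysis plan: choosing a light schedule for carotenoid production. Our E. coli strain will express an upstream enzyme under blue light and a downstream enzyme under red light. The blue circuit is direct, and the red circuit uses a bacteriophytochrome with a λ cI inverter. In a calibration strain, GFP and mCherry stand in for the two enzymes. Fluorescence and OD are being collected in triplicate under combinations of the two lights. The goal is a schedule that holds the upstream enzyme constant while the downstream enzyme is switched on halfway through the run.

Rationale. Separate dose curves for each color, even with an allowance for burden, could give the wrong schedule. During the first half of the run, the red output is off and cI is at its highest. This can depress the blue circuit although it has no designed cI target. Switching on red may therefore raise the upstream enzyme, and adding blue to offset expected burden would enlarge the error.

Step 1. We will label every condition by expected cI, high without red and low under saturating red. We will confirm that only one circuit makes cI, because two such inverters would require both lights for strong expression of either output.

Step 2. We will express light as average intensity, which is peak intensity times the fraction of time on. The grid will include zero for both colors and red settings near 1–2 µW/cm². Blue-only wells will show whether strong blue activates the red sensor.

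Step 3. We will define P as background-corrected GFP per OD. For each replicate and each blue setting with clear expression, we will calculate R = P(red on) / P(red off). Values above one will suggest repressor-associated suppression, and values below one will suggest output burden. Values near one will not establish independence, since the effects can cancel.

Step 4. We will repeat the grid with the red sensor lacking its inverter. Loss of the red dependence will implicate the inverter without identifying a mechanism. This control has a reversed light response and can have roughly sevenfold lower output, so we will not treat it as matched for burden.

Step 5. From the production circuit's own two-color grid, we will choose one blue intensity for each phase so that P is equal in both. We provisionally expect to need less blue after red comes on.

Limits. Evidence for this suppression is narrow, and no general effect size exists. Costly enzymes could make burden dominate, so we will measure enzyme levels across the switch before fixing the schedule.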